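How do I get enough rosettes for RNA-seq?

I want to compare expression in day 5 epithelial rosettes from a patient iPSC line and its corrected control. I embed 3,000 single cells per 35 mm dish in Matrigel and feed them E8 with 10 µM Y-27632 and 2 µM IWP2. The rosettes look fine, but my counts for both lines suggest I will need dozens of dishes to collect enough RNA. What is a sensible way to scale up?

Add serum albumin at seeding before you add dishes. Y-27632 is usually sufficient on a flat surface, but sparse cells inside gel still die when it is their only protection, and E8 supplies no albumin. Your counts probably understate what both lines can produce. Using the two together can lift survival to around the CloneR level, although the mechanism is untested.

1. Dissolve 100 mg human or bovine serum albumin in 10 mL complete E8 to give 1%, and filter-sterilise. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. You can substitute 10% CloneR for the albumin and Y-27632.

2. Resuspend the cells in this medium and mix 100 µL with 100 µL Matrigel. Stay at 3,000 cells per dish for counting, or use 20,000 to establish cultures.

3. Allow 30–60 minutes at 37°C for setting, then cover with 3 mL of the same medium.

4. After 24 hours, switch to medium without albumin or CloneR. Continue IWP2 to suppress mesoderm. Keep Y-27632 for now, as the best withdrawal time is unsettled. If survival stays poor, try leaving the supplements in for all five days.

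5. Count on day 5. Percentage efficiency is 100 × colonies / cells seeded. Divide the rosettes you need by the new yield per dish to plan your harvest, and treat both lines identically.

6. Before sequencing, look for a single cell layer around one Ezrin-lined lumen, with OCT4, SOX2, NANOG and OTX2 present and TBXT absent. If clonality matters, mix fluorescent and unlabelled cells in a spare dish, where mosaics will reveal aggregation.

The supporting evidence comes from one lab, and experience elsewhere is mixed. Treat the doses as working values, and pilot each line in triplicate with Y-27632 only, albumin only, both, and CloneR.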